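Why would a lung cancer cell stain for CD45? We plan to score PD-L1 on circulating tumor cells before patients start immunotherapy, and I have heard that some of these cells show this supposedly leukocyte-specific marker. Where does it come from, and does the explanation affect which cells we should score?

CD45-positive tumor cells do show up in images of lung cancer blood, but the source in patients isn't settled. In culture, tumor cells acquire CD45 within hours, and extracellular vesicles from leukocytes are one way they get it. Vesicles probably contribute in the body too, although cell contact or fusion might also be responsible.

Your procedure is the same in each case. Excluding CD45 drops those cells from your PD-L1 denominator, and in some lung settings they are around a fifth to two fifths of imaged tumor cells.

Use Fc-blocked mononuclear cells with no CD45 depletion. Put CD3, CD14, CD16, CD19, CD20 and CD56 on one color, select live EpCAM-positive cells negative for that color, and split them by CD45 afterward. You won't retrieve everything, since tumor cells in some other cancers bear CD3, CD14 or CD16. Save the cocktail-positive, EpCAM-positive events too, and vet them by imaging and ideally copy number. That matters because leukocytes can express PD-L1 themselves.

Then score PD-L1 across all accepted cells, showing the CD45-positive and CD45-negative results alongside the total.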